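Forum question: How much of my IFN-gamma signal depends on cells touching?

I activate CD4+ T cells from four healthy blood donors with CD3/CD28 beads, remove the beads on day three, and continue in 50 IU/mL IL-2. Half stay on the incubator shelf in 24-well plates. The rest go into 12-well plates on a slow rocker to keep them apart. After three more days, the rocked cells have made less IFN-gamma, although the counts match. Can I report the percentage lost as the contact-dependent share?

Best answer: Not yet, because your rocked cells may also be less activated. Gentle agitation can lower surface CD25 and ICAM-1 on preactivated primary CD4+ T cells, even with IL-2 supplied. Expect both to be down. Matching counts do not rule this out, and because IFN-gamma rises with activation, your percentage could overstate the direct role of contact.

I would repeat the experiment this way.

1. Activate each donor's cells as one batch, then divide them into identical plates at equal volume and density. Wider wells can reduce contact without any motion, so if you need 12-well plates for rocking, add a static 12-well plate.

2. Stain for CD25 and ICAM-1 at the split, at about 48 hours and at harvest. This is the most important addition. Record intensity across all live single cells alongside percent positive, since a cell can dim considerably and stay inside your gate.

3. For each donor and marker, calculate d = log2(rocked intensity / static intensity) in untreated cells. Expect negative values, with -1 meaning a halving. No typical size is established, so choose donor numbers from a pilot's mean and spread.

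4. If you add a treatment, run treated and untreated wells in both conditions. Calculate log2(treated / untreated) for each condition and compare within donors. Rocked cells can still raise both markers, which a static reference could conceal.

5. Verify that rocking reduces clusters and preserves viability.

6. Limit contact a second way, such as blocking LFA-1 in static wells alongside an isotype control, and measure IFN-gamma and both markers there too.

If the markers fall, describe the IFN-gamma loss as a combined effect of agitation, contact and activation state. The evidence for the fall is thin, and labs' results are mixed. It may be smaller once your plates match, so let your own staining decide.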